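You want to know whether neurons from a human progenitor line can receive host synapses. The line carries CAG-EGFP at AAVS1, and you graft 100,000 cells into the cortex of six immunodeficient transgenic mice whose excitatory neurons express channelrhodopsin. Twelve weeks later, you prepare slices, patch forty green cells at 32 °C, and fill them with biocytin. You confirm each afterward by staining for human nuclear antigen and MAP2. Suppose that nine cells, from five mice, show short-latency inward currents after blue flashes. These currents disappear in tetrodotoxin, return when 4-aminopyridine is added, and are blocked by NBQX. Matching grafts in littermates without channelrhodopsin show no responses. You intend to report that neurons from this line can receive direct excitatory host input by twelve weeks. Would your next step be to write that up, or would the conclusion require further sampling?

My claim is that these neurons can receive direct host input, so it depends on whether the nine positive cells are convincing. The thirty-one silent cells might be immature, unconnected or cut off from their inputs, but none of those possibilities would undo a real response elsewhere.

The most damaging error would be to have patched mouse neurons, which would naturally receive host synapses. Green fluorescence alone could mislead me, but each filled cell was confirmed by human nuclear antigen and MAP2. Fusion with host neurons is too rare to be a plausible explanation for nine cells across five animals. Could the flash itself generate the current? Grafts in littermates without channelrhodopsin do not respond, and neither an electrode artefact nor a photocurrent in the recorded cell would be abolished by NBQX.

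That leaves the route from host to graft. Host axons could excite an intermediate neuron, perhaps another human one, which then excites my cell. Such a relay needs action potentials, and tetrodotoxin removes them. Adding 4-aminopyridine makes the tissue more excitable by blocking potassium channels, but sodium channels stay blocked, so light-locked release returns only at terminals that the light can depolarize directly. Only the host carries channelrhodopsin. The drug could exaggerate the strength of a weak connection, but the short-latency currents were present before I added it, and I am making no claim about strength.

More sampling would sharpen my estimate of how often cells are connected. Nine of forty is imprecise, the cells are grouped within mice, and slicing may hide some inputs, so I should give that figure simply as what I observed. However, responses in five of six mice already show that the finding is not peculiar to one graft, and another cohort would spend animals and at least twelve weeks on a conclusion it is very unlikely to change.

I am confident that neurons from this line can receive direct excitatory host input by twelve weeks, and my next step is to write it up.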